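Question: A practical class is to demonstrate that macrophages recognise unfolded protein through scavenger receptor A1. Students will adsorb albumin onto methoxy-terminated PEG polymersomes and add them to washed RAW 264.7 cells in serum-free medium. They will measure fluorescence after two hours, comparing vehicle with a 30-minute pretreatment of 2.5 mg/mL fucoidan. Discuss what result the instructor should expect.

Model answer: The demonstration treats whatever a competitor changes as the work of one receptor. Wherever a competitor also alters the background, however, that change is counted too. With antibody fragments bearing cell-penetrating peptides, excess unlabelled fragment can reduce binding even to cells that nominally lack the receptor, possibly by competing for nonspecific contacts, so specific binding is overestimated.

The direction of such a bias has to be learned for each system. Here the competitor is fucoidan, and the background is uptake that needs no albumin. In these cells without serum, saturating fucoidan increases uptake of bare polymersomes with methoxy, hydroxyl or phosphate surfaces, for reasons not yet known. Blockade may therefore be partly or wholly offset. The instructor should expect a small or unconvincing decrease, from which students might wrongly infer that the albumin goes unrecognised.

The class should also test bare particles with and without fucoidan. Each group should subtract cell-only background and express the treated median as a ratio to vehicle. The bare ratio should exceed one, and recognition should make the coated ratio lower. Students should base their conclusion on that contrast, testing the coating-by-fucoidan interaction on log fluorescence across independent cultures.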